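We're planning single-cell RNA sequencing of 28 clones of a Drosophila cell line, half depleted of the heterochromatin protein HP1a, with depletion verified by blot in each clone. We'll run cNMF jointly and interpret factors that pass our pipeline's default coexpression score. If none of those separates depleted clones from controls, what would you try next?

Most people would blame poor depletion, but your blots will cover that. I'd look at the default score, which disposes of candidates unseen. A threshold tuned to typical positives tends to remove whole classes of unusual ones. In drug-pocket mapping, a probe-count cutoff from soluble proteins rejects many real pockets in membrane receptors, probably because the probes are spread among competing sites.

Your threshold presumes genes moving in concert, so a disorderly response would read as no response. In some pancreatic cancer lines depleted of ARID1A, a poorly coexpressed factor without pathway enrichment reflects cells becoming unlike each other, probably through patchy derepression. Whether fly cells do this needs checking.

So retrieve any rejected factor that rises with depletion, and test it as an axis of variability. Permute each gene across cells and refit at the same rank, 30 times. Relative to those null factors, its top cells should be less similar, and its usage should track within-clone dispersion more strongly. Make sure that this holds at matched depth and within the depleted arm. Then seek independent evidence from single-cell ATAC entropy, and judge fresh clones by these behaviours, since the leading genes may differ.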